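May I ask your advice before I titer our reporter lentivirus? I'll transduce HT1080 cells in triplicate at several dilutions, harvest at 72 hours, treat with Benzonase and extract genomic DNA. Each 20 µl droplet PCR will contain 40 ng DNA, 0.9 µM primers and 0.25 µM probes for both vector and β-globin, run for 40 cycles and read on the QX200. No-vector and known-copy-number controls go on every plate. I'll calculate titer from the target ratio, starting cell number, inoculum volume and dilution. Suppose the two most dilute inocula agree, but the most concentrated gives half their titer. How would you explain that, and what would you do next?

A constant titer requires vector copies per cell to rise in proportion to the inoculum, so the shortfall must arise either in the counting or in the cells.

For the counting, 40 ng of DNA represents roughly 6,000 diploid genomes, or 12,000 β-globin copies. With droplets of about 0.85 nl, that is 0.5 reference copies per droplet, and each vector copy per cell adds about 0.25. At ten copies per cell, around 8% of droplets remain negative, which is ample for Poisson correction. Precision deteriorates only at roughly 25–30 copies per cell, as negatives become scarce. Primers and probes are in vast excess over template, and endpoint classification tolerates moderate efficiency losses. Droplet saturation is therefore an unlikely cause unless the top sample is almost entirely positive.

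Several vectors entering one cell would flatten a titer based on the percentage of reporter-positive cells, but PCR counts every copy, so that explanation does not apply. Plasmid carryover would add signal roughly in proportion to dose and would not readily halve the top value.

The cells are more likely to be limiting. Concentrated inoculum brings more defective particles, free envelope protein and spent medium, which can reduce entry or reverse transcription per particle. Heavily transduced cells may also die or divide more slowly. Over roughly three doublings, losing one doubling halves their relative contribution. Together, these effects can readily account for a twofold shortfall.

The likeliest explanation is that the highest dose lies beyond the linear range of transduction. The titer should be the mean of the two agreeing dilutions, provided both are well above background, with the top dose excluded. The next step is to check that sample's negative droplets and rerun it with fivefold less DNA. An unchanged ratio would place the effect in the cells, and future titrations should aim for roughly 0.1–1 copy per cell.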